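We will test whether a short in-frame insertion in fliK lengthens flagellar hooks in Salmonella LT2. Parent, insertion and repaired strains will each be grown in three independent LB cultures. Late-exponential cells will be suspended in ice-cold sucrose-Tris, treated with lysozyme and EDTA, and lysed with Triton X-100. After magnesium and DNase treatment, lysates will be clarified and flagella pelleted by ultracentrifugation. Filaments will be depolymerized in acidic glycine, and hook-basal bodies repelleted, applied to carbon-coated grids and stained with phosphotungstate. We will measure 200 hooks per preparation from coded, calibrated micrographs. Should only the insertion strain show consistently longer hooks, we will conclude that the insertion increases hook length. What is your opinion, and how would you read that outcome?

What we measure here is the stain-outlined length of a structure attached to a basal body, so the first question is whether anything other than hook could add to it. Leftover filament is the obvious candidate. However, acidic glycine depolymerizes flagellin while leaving the much more stable hook intact, and any surviving stub is distinguishable by its surface pattern and straighter shape. To mislead us, stubs would also have to persist specifically in the insertion strain, although all three make the same flagellin.

Next we can ask whether the preparation selects certain lengths. A strongly impaired FliK can give polyhooks without filaments, which might be recovered less efficiently or break during handling. That could distort the distribution, but losing or breaking long hooks would tend to hide an increase. Hooks without filaments can still pellet with their basal bodies in the ultracentrifuge, and recovery bias is unlikely to create a population of long hooks that the cells never made. Staining and flattening on the grid should affect all strains similarly. A normal hook is roughly 55 nm long, and 200 measurements per preparation should reveal a shift of a few nanometres.

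Could the genetics fool us? A stray mutation acquired during construction should persist after repair, so the repaired strain would have long hooks too. If the insertion did nothing, we would expect three overlapping distributions. The insertion might lengthen the FliK ruler, reduce its secretion or weaken the switch in export specificity, but each would still be the insertion increasing hook length, which is all we propose to claim.

I would go ahead as planned. Consistently longer hooks in the insertion strain alone, with the repaired strain matching the parent, would make me confident that the insertion increases hook length under these conditions. The risk of an artefact producing that pattern is low, though the result leaves the mechanism open.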